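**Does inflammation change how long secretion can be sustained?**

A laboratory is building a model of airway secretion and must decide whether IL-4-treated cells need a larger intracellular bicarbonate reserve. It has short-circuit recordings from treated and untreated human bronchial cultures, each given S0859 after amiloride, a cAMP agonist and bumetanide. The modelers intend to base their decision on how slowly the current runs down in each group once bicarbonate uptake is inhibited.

A slower rundown can be interpreted only after a second action of S0859 is accounted for. The drug evokes a transient current that survives CFTR block and is sensitive to CaCCinh-A01, suggesting calcium-activated chloride channels. IL-4 increases calcium-activated currents roughly tenfold, so it could enlarge this transient and create a delay that resembles a reserve.

That possibility must be checked directly. Record the S0859 response under CFTRinh-172 separately for treated and untreated cultures. Then fit I(t) = I∞ + A·exp(−t/τ), with final current I∞ and amplitude A, starting after the transient has ended in both.

Earlier points can be used if CaCCinh-A01 eliminates the transient without reducing CFTR current in either group. They can also be approximately corrected by subtracting each group's blocked response, provided it returns to baseline. A response that settles lower contains real inhibition and must not be subtracted.

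Carry a difference into the model only if it survives later fitting windows, remembering that τ also reflects drug access. If the transient obscures most of the decline, compare plateaus and leave the reserve undecided.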